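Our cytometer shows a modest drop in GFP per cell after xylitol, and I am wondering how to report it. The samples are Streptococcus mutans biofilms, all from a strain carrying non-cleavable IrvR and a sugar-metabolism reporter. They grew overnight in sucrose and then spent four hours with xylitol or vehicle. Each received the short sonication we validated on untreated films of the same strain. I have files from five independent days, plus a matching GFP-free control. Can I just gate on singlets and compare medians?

Yes, that analysis fits your experiment.

Singlet gating can mislead after xylitol when the biofilm has a working stress pathway. Such films can become resistant to sonication within hours, seemingly because newly made GbpC lectin attaches the bacteria to glucan already around them. Treated samples then retain aggregates, and the gate may discard the very cells that responded most. The remedy there is to establish dispersal on the most resistant treatment and process all samples that way.

Your strain, though, carries non-cleavable IrvR. This repressor must be cleaved for xylitol to switch on the response, and films with the non-cleavable form come apart normally after xylitol. Your validation on untreated films therefore carries over, and you can use the files you have.

1. Confirm that detector settings were the same for the treated and vehicle samples on each day.
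2. Plot events against time and remove any stretches of unstable flow.
3. Draw a scatter gate around the bacteria, leaving out instrument noise and debris.
4. Apply your usual singlet gate, using pulse width or area against height, identically to both groups. Some pairs will pass, as is normal for streptococci.
5. Find the median GFP signal in each sample on the linear scale, and subtract the median of the GFP-free control. Keep dim cells in, because gating on GFP would hide part of a decrease.
6. Divide the corrected xylitol median by the corrected vehicle median for each day.
7. Average the five log ratios, calculate a confidence interval, and convert back to a fold change. Your sample size is five, however many events you collected.

Show representative histograms alongside the daily ratios. Describe the result as lower reporter fluorescence per cell after xylitol in this genetic background, and give the sonication settings in your methods.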